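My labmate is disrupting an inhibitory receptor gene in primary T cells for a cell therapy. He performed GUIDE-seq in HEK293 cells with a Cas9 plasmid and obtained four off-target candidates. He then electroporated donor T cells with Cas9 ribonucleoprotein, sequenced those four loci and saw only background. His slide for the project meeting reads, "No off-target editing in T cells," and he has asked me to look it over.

The slide should read, "Four nominated sites lacked detectable indels; other sites could be edited above the detection limit," with that limit stated.

He has treated the plasmid experiment as a worst case that covers every vulnerable locus. Yet tags can fail to mark uncommon breaks, and the most susceptible loci in T cells may differ from those in HEK293 cells. All four hits can be clean while a locus he never amplified is edited. How commonly this happens is unknown, so he needs to look.

I would have him run COSMID, permitting up to three mismatches across the 19 bases nearest the PAM, and add every prediction to his four hits regardless of its behavior in HEK293 cells. Above all, he should deep-sequence that full set in T cells made by the therapeutic protocol, beside donor-matched controls. Faint signals need confirmation in further donors. Confirmed edits warrant trying high-fidelity Cas9, then rechecking those loci, knockout efficiency and viability.

Even the revised slide should acknowledge that unlisted loci, large deletions and rearrangements remain unassessed.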